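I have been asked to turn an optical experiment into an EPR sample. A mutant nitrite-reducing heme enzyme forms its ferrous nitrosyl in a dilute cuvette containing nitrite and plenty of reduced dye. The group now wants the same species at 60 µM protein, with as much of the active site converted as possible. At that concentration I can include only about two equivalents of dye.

The cuvette is misleading me, because its spare reductant rebuilds the nitrosyl every time NO escapes. Two equivalents will be spent on turnover, so a direct scale-up would probably give a third to a half of the possible signal. What I need most is excess free NO to push dissociation backward.

I will incubate the enzyme for 30 minutes with 2 mM nitrite and 120 µM reduced indigo tetrasulfonate in anaerobic 50 mM HEPES, pH 7. Then I will add the NO donor diethylamine NONOate to 1.8 mM from a 20 mM anaerobic stock kept at pH 11 or above. The sample stays capped for another hour before anaerobic freezing.

I must resist freezing sooner. A mutant may take more than an hour to accumulate nitrosyl, probably because its unfavorable reduction depends on slow departure of the proximal ligand.

Since those times are only working values, I will rehearse the ratios at 10 µM enzyme and see when the heme spectrum levels off. Double integration against Cu-EDTA, without saturation and near 100 K, will tell me the occupancy.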